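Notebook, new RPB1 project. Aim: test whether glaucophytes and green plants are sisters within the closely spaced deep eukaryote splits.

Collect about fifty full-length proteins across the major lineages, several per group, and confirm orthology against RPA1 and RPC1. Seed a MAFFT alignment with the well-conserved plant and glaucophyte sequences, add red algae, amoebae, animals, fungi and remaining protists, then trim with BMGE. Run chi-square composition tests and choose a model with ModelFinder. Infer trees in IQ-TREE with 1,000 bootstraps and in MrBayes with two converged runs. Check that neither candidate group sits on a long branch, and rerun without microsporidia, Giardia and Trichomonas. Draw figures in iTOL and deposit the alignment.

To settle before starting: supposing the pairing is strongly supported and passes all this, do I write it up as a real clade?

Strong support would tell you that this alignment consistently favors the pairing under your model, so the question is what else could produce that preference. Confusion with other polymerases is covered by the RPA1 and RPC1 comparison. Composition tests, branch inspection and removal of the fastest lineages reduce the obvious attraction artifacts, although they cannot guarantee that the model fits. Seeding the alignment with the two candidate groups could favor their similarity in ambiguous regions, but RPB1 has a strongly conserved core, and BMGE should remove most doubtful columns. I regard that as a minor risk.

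Your branch checks assume that only fast sequences get grouped falsely. That seems safe, because slow sequences suffer the fewest repeated substitutions. But what happens to slow lineages when their faster relatives attract each other? They are left together, sharing residues that both merely kept from a distant ancestor. You describe both candidates as well conserved, and closely spaced splits leave little true signal to resist this. Dropping the three extreme lineages still leaves moderately fast ones, so a false pairing could pass everything.

I would add a divergence ranking that does not depend on your tree. Count each sequence's unique substitutions at otherwise invariant columns, remove the most divergent sequences, and repeat for about four rounds. Finish with the slowest member of each lineage, since close relatives hide each other's changes. If plants and glaucophytes stay the least diverged, report the pairing as indistinguishable from artifact whatever its support, although it may still be true. If the pairing cuts across the ranking, accept it provisionally, pending other genes.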